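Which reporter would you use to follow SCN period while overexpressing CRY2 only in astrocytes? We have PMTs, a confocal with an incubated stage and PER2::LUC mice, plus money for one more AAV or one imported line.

I'd use your PER2::LUC slices in the PMTs. The signal is mostly neuronal, so it reports network period even if CRY2 represses Per2 in astrocytes. Record five baseline cycles, transduce, allow about a week for expression, and compare the period change against a fluorophore-only control.

I'd spend the money on one of these AAVs:

- Buy GfaABC1D-driven, fluorescently tagged CRY2 if you don't yet have the overexpression vector.
- Choose a synapsin-driven calcium reporter, in a different colour from your tag, for confocal confirmation that neurons follow the new period.
- Choose a GfaABC1D-driven calcium reporter if you'd rather know whether the astrocytes stay rhythmic.

You don't need another line. Do check targeting with SOX9 or GFAP staining, since leaky neuronal CRY2 could change period by itself.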